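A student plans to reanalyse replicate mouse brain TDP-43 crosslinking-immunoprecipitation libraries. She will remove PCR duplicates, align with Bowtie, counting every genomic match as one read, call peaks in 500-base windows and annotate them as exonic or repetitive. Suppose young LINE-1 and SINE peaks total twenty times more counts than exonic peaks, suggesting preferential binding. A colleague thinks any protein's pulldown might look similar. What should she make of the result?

The decisive detail is that every genomic match counts as a whole read. A fragment from a unique exon contributes one count, whereas a fragment from a young LINE-1 or SINE may match hundreds or thousands of nearly identical copies and contribute a count at each. Removing PCR duplicates does not help, because this multiplication happens during alignment.

The effect is easily large enough to explain the result. If repeat reads averaged 100 matches each, a twentyfold excess of counts would represent only one fifth as many molecules as the exonic peaks contain. Replicates would agree because they share the same bias. Her colleague is therefore right that an unrelated pulldown could look similar, particularly as these repeats are common in intronic RNA.

She should recount with each read contributing a total weight of one, summarise by repeat family, and compare against size-matched input or an unrelated pulldown processed identically. TDP-43 may well bind some of these RNAs, but the twentyfold figure does not establish a preference.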